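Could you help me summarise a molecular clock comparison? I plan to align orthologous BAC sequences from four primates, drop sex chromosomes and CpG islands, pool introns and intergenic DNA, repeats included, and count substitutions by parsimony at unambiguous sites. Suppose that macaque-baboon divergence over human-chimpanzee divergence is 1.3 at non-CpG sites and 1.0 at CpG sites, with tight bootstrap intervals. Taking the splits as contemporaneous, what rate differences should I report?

With equal split times, time cancels, and each divergence ratio becomes a ratio of average rates. Let's check whether anything could manufacture the contrast.

First, we pooled repeats, introns and intergenic DNA. These differ somewhat in rate, and repeats such as Alus hold many of the CpGs. But we compare orthologous sequence in both pairs, so a region's generally high or low rate affects numerator and denominator alike. To turn 1.3 into 1.0, the compartments would need large lineage-specific differences closely aligned with CpG content. That is unlikely for mostly neutral DNA, especially with CpG islands and sex chromosomes removed. Splitting by compartment would be an easy confirmation.

Second, parsimony misses repeated hits, particularly at CpGs. Overall divergence within these pairs is only around 1% to 1.5%, and CpG divergence roughly ten times that, so some undercounting is expected. It affects both pairs similarly, however, and might trim a true 30% excess by several points, leaving it well above zero.

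We can report that non-CpG substitutions accumulated about 30% faster in the macaque and baboon lineages than in the human and chimpanzee lineages, equivalent to a hominoid rate about 23% lower. CpG sites show no detectable rate difference. We should give both bootstrap intervals and state that the rates assume equal divergence times, while the 1.3-fold contrast between site classes does not depend on that dating. The pattern is consistent with a generation-time effect at non-CpG sites and more clock-like deamination at methylated CpGs.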